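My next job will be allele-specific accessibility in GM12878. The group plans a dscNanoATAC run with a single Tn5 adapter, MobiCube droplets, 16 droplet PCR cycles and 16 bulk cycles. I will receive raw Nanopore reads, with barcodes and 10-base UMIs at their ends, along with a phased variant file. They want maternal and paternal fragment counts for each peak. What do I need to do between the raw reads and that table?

The usual cleanup would treat a random UMI seen at both ends as an artifact, and here it would wreck my depth. In these libraries about three in five retained reads have two barcodes, and about four in five of those have matching UMIs. I would lose nearly half my reads before even asking which ones cover a heterozygous site. A transient hairpin that lets a strand copy its own tag is the likely cause, but my plan doesn't need that to be true.

1. I'll extract tags from both ends, put them in the same orientation and match the barcodes to the whitelist.

2. Before any clipping filter, I'll take about 100,000 reads and compare within-read UMI matching with matching after shuffling UMIs within each cell. I want to see a large excess over the shuffle, varied UMIs and inserts that align once. An insert followed by its reverse complement goes out, because its ends aren't two Tn5 insertions.

3. I'll remove reads with no whitelist match or with conflicting cell barcodes.

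4. I'll keep all three remaining classes: matching UMIs, different UMIs and one barcode only. This is the step that protects my coverage, so I must make sure no inherited script undoes it.

5. I'll retain primary alignments with mapping quality of at least 30 and with soft and hard clipping each under 150 bases.

6. I'll deduplicate by cell barcode and mapping coordinates with umi_tools dedup, using --per-cell and --ignore-umi. UMIs added during PCR need not be the same on every copy of a fragment, and counting those copies separately would exaggerate the evidence for one allele.

Then I'll assign each surviving fragment to a haplotype from its phased variants, set aside those that are uninformative or contradictory, and tally each peak. The table will be built with the matching-UMI reads included.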